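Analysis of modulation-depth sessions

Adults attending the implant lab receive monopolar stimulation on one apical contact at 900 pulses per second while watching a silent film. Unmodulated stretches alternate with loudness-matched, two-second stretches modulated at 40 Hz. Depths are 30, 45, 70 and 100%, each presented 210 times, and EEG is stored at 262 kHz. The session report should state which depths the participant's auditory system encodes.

1. Base the report on the steady-state response within the modulated stretches. Do not fit a growth curve to the transition response, which usually drops out below full depth while encoding persists, leaving thresholds too high or undefined.

2. Select the contralateral mastoid against Cz, since implant-side channels stay contaminated. Interpolate linearly from 100 µs before to 900 µs after each pulse onset. Do this before filtering, which spreads artifact.

3. Collect five minutes at each of 34, 37, 40 and 43 Hz at full depth, because significance alone cannot distinguish brain from device. Regress unwrapped phase lag in degrees on frequency, and divide the slope by 360. Accept latencies around 0.030–0.050 seconds, and mark near-zero cases unmeasurable.

4. Remove the 5% of stretches with the greatest peak-to-peak values to limit noise. Test the remaining complex 40-Hz Fourier coefficients with Hotelling's T² at p < 0.05, which detects consistent locking to the envelope.

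5. Enter the lowest significant depth and the noise level. Label that depth an upper bound on encoding threshold, since faint responses can be missed and agreement with perception is unverified.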